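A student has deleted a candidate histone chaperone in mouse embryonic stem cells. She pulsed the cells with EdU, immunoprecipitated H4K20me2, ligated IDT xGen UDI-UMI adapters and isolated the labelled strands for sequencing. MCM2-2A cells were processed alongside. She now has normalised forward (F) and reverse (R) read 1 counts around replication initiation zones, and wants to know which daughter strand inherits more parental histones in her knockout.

Score these libraries as (R − F)/(R + F). Positive values right of initiation zones and negative values left of them then mean leading-strand bias.

**Why not use (F − R)/(F + R)?** These adapters reportedly read out the nascent strand's complement, so that formula would swap leading and lagging.

**How certain is the inversion?** It rests on a methods note citing the manufacturer, so she should verify it.

**How can she do that?** She should score MCM2-2A identically. Its H4K20me2 must favour the leading strand, or her sign is inverted.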